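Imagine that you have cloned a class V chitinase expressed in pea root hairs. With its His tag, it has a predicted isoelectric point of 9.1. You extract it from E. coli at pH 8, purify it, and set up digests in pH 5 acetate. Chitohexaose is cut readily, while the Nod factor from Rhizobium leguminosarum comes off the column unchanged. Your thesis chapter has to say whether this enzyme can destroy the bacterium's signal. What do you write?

You write nothing yet. The chitohexaose tells you that your preparation cuts chitohexaose. An enzyme can pass that test, fail on Nod factors, and still cleave them when prepared and assayed differently. Perhaps pH 5 is unsuitable, or perhaps the protein is unstable near its isoelectric point. We do not know which change counts, so make three together: extract at pH 7.5, add glycerol and neutralise immediately, and assay fresh at pH 7.

Here is how you do it. Break the cells in cold 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole, pH 7.5. Wash the nickel resin with the imidazole raised to 20 mM, then elute in 1.5 resin volumes with it raised to 600 mM, readjusted to pH 7.5.

Now move quickly. Add an equal volume of glycerol and enough 500 mM sodium acetate, pH 4.0, to reach pH 7.0. That takes about 0.47 volumes, which you will have checked on blank buffer. Estimate the protein against BSA on a gel. You can skip dialysis because you are about to dilute the imidazole heavily.

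Each 100 µL reaction gets 25 mM potassium phosphate at pH 7.0, 0.5% DMSO, 10 µg/mL BSA, 60 µM Nod factor and 0.25 µg/mL fresh enzyme. Treat an empty-vector preparation identically. After 12 hours at 37 °C, extract with an equal volume of n-butanol, dry the upper phase and dissolve it in a little DMSO. Run it on C18 in 35% acetonitrile with 40 mM ammonium acetate, and identify acylated products by mass spectrometry.

Remember that this recipe is established for just one enzyme, and some of its relatives work at pH 5. If you still see nothing, test one fresh batch at pH 5, 6 and 7, add more enzyme with matched imidazole controls, and try other Nod factors. Then write your chapter.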